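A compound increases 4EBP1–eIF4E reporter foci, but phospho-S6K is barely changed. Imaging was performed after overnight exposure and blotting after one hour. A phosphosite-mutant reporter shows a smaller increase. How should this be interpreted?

My best bet is slow or indirect mTORC1 inhibition. However, a one-hour blot and overnight imaging cannot confirm or contradict each other, so you cannot yet call this an mTORC1 inhibitor.

The main possibilities, likeliest first, are:

1. Inhibition develops after the first hour. Effects on transcription, amino acid supply or stress signalling can take many hours, in which case phospho-S6K should be down in an overnight lysate.
2. Some foci form independently of reporter phosphorylation. Increased expression, cell shrinkage, stress granules or aggregation could affect both constructs. The smaller increase does not prove specificity, because an alanine mutant may start higher and have less room to rise.
3. 4EBP1 is affected more than S6K, perhaps through another kinase or a phosphatase. Consider this only if the mismatch survives matched timing, since S6K is usually the more sensitive mTORC1 readout.

If your mutant is T37A/T46A/S65A/T70A, its response is no reason to reject the compound. It can still gain foci when mTORC1 is inhibited, probably through other sites. This may not hold in every system, so check yours with Torin1. If it responds, use a version with all 4EBP1 serines and threonines changed to alanine, confirming that it scores equally high with and without Torin1.

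To separate the possibilities, image and lyse sister wells at 1, 4, 8 and 16 to 24 hours, using the same dose and medium. Run both reporters with compound, vehicle and 250 nM Torin1. Include vehicle at every time point, because spent medium alone lowers mTORC1 activity. Blot for S6K phospho-T389, 4EBP1 phospho-T37/46 and phospho-S65, and both total proteins. The tagged reporter runs well above endogenous 4EBP1, so keep the whole membrane and read its phosphorylation directly.

Compare absolute percentages of foci-positive cells at matched brightness, and record viability. Include compound-treated untransfected cells to catch fluorescent precipitates.

If both substrates lose phosphorylation as foci appear, you have delayed mTORC1 inhibition, and phospho-AKT, phospho-AMPK and ATF4 will help locate the cause. If foci rise with phosphorylation unchanged, stain for G3BP1 and test a binding-defective reporter (Y54A/L59A). If only 4EBP1 changes, or the results remain ambiguous, use an m7GTP pull-down from untransfected cells. More 4EBP1 and less eIF4G bound to eIF4E would confirm the effect independently of the reporter.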